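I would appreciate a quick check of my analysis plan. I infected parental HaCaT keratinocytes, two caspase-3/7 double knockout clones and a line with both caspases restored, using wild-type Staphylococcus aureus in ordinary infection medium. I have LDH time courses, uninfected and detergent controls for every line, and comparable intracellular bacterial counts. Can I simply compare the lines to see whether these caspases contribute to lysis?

Your readings come from ruptured cells, so differences between lines reflect how much lysis each undergoes. Attribution gets difficult when caspases are blocked with Z-VAD-fmk, which also inhibits the death-promoting bacterial protease staphopain A. You removed the caspases genetically, leaving that enzyme untouched, so compare as planned. For each line and time, calculate (infected − uninfected) / (detergent − uninfected). Lower release in both clones, reversed by restoring the caspases, supports a contribution. Unchanged release suggests that they are dispensable for lysis over that period.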